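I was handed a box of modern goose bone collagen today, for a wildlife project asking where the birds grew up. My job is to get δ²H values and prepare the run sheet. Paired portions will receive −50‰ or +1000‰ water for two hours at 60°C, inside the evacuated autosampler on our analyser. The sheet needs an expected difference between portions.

My instinct is to take the published 17–25% exchangeable hydrogen and halve it for gentle heating. But those numbers are mostly offline, possibly swollen by re-adsorbed moisture, and half still overshoots. Our online treatment should give about 6%, roughly 5–10%. I'll enter 0.06 × 1050, or about 63‰, and won't chase leaks over that.

Labs don't all agree, so I'll check the first pairs alongside our standards. Each goose then gets its own fraction for correction: portion difference / (α × 1050), with my fractionation factor α recorded.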